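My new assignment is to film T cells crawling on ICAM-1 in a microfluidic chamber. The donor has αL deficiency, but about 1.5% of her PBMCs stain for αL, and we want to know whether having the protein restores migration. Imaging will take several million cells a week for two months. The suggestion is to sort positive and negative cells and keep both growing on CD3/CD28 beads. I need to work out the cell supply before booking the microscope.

I can't build the schedule around that positive culture. Her deficient cells will proliferate normally on beads, but the positives are probably natural revertants, which seem not to grow with CD3/CD28 or PHA. That is little more than anecdote, so I should test it. They might be terminally differentiated, or simply suffer from low input, handling or the wrong stimulus. A routine bulk line is no fallback, since lines begun with PHA and IL-2 and restimulated through CD3/CD28/CD2 have no detectable surface LFA-1.

First, and above all, I'll reserve PBMCs before anything goes into culture. I'll stain for αL and T cell subset and memory markers, sort the positives, and sequence *ITGAL* directly. A restored allele or compensating mutation would confirm reversion.

Second, I'll load unsorted PBMCs with a division dye and stimulate them for five days. The αL antibody goes only on a day-0 aliquot and the harvested cells, so that it can't influence growth. I'll compare dye dilution and absolute counts between positive and negative cells within the CD4, CD8 and γδ subsets. What matters most is whether the positives divide. A memory-only comparison would mislead me, because activated naive cells acquire memory markers.

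Third, I'll repair the mutation in her deficient line with CRISPR-Cas9 and a donor template. Around 20–30% should be αL-positive four days later. I'll sort and expand those, then confirm restored ICAM-1 adhesion and migration against unedited cells. I'll describe them as corrected cells, since their equivalence to natural revertants remains an open question.

If her revertants divide, I'll try sorting them onto feeders or into IL-7 and IL-15, without counting on either untested aid. If only deficient cells divide, I'll characterize the revertants uncultured, accepting that there may be few to film. Either way, I'll book the two months of imaging around the corrected line.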